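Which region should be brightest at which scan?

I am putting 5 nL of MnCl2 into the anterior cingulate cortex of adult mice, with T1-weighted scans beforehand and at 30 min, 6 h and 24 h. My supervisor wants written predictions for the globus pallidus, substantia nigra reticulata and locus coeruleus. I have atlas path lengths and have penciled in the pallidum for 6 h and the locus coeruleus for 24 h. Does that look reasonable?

Best answer: I would swap them. Expect the locus coeruleus to enhance by 6 h and decline by 24 h, while the pallidum and nigra keep gaining.

Divide path length by transport speed. At roughly 5 mm/h, a figure from optic nerve, even 8 mm takes under two hours. Your 6 h scan comes long after arrival, so distance tells you little. What matters afterward is supply minus clearance, and a deposit this small is nearly gone by 24 h. Direct targets therefore tend to fade, however remote. The pallidum and nigra lie downstream of the heavily loaded striatum, which may keep feeding them across synapses.

To test this, align and normalize the scans, place bilateral regions about 0.3 mm wide, and calculate 100 × (S(t)/S(30 min) − 1) from mean intensity S. Compare 6 h with 24 h in a mixed model with mouse as a random effect.

Confirm that your injection site faded, and inspect the fourth ventricle for spillover. These directions rest on limited evidence, and timing alone cannot prove a relay.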